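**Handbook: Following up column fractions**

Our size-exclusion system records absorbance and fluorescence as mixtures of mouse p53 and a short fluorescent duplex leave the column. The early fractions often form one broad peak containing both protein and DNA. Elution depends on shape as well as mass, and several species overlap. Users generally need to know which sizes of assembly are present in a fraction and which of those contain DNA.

1. Fix an aliquot with fresh 0.025% glutaraldehyde for 20 minutes. Although this reagent reacts poorly with duplexes, fixed p53 keeps DNA through SDS electrophoresis.
2. Add SDS buffer without heating, because retention after heating needs its own test.
3. Run a 4–12% SDS gel at 4°C to separate assemblies that the column merges. Include unfixed and probe-only lanes to confirm retention.
4. Scan fluorescence before staining protein, because stain alone cannot reveal DNA.
5. Overlay the images. Position sizes the tetramer and its multiples, while fluorescence identifies those carrying DNA.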